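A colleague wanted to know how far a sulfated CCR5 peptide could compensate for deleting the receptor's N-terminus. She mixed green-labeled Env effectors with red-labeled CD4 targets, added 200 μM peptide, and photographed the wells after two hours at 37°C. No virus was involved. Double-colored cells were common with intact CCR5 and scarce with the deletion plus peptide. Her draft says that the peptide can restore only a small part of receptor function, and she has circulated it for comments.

The images describe what happens on immediate warming, but they may understate what the peptide can restore severalfold. Peptide binds quickly, whereas the subsequent engagement of truncated CCR5 appears to take hours. At 37°C, Env probably inactivates before that assembly is complete. A cooler, fusion-arrested period allows time for assembly, provided the peptide is there throughout. Adding it for just the last half hour forfeits the benefit.

I recommend repeating the experiment as follows.

First, find the warmest temperature at which each receptor gives no fusion, testing the deletion with peptide present. Expect roughly 27°C for the deletion and 18°C for intact CCR5. Putting both at 18°C would handicap the deletion, which engages poorly there.

Next, combine the cells in medium already containing 200 μM peptide and keep them at the deletion's arrest temperature for two hours. Treat peptide-free deletion wells identically, and hold the intact reference at its own temperature. Transfer everything to 37°C for two more hours without washing, then photograph. Give some wells a saturating gp41 fusion inhibitor just before transfer. They should remain essentially free of mixed dye if the arrest worked.

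For each condition, calculate F = fused cells / (fused cells + unfused targets touching an effector). Percent rescue is 100 × [F(deletion with peptide) − F(deletion alone)] / F(intact). Match or report surface CCR5, since even a twofold difference can strongly alter assembly.

Support for this timing comes from one wild-type Env, and the temperature preference comes from a peptide-independent variant. She should therefore run her original schedule and a late-addition condition alongside, and extend the hold until rescue levels off before claiming a maximum. The revised draft should present that value as capacity under favorable conditions, since it does not measure efficiency at body temperature.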